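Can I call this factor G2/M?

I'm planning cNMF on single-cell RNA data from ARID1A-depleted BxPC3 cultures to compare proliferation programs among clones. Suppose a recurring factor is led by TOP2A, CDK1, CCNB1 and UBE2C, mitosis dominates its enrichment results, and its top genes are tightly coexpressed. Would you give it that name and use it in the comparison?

Yes. The factor that needs special handling in these cells is the recurrent one with no dominant pathway and weak coexpression, which carries real biology although its high-usage cells don't form a shared state. Yours has a clear mitotic signature and genes that move together, so it is an ordinary coherent program. ARID1A depletion doesn't change how you read those.

Label it G2/M, normalize usages to sum to one in each cell, and compare its usage across your clones as planned.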